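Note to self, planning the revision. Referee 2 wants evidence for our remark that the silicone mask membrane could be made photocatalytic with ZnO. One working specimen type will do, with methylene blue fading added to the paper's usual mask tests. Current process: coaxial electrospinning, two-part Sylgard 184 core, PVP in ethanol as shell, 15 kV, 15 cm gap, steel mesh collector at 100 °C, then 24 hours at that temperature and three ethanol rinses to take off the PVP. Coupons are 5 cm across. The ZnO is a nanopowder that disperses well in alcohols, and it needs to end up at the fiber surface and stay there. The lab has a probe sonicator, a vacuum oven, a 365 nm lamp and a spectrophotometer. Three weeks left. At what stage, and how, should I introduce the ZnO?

The tempting place is the shell solution, since ZnO disperses in ethanol and we want it on the outside. But the shell dries in flight, leaving most particles wrapped in solid PVP, which should stay glassy at 100 °C. Only those touching the liquid core have much chance of being gripped as it cures. Then we dissolve their surroundings three times in a liquid that disperses them well, with PVP acting as an extra dispersant. Some might stay, but we risk pouring most of our catalyst away.

Would the core be better? There the particles would survive rinsing, but liquid silicone has a low surface energy and readily coats oxides. Light would reach them through that skin, while methylene blue, a cation in water, hardly would. We would also be changing the core's flow, with little time to retune the spinning.

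That leaves the cured, rinsed membrane. Water would bead on it, but ethanol wets silicone with little swelling and can carry particles between the fibers. As it evaporates, the shrinking menisci press them against a soft surface that conforms to them. We cannot count on chemical bonding after a full cure, but contact adhesion is strong relative to the drag on such small particles. Large agglomerates are the likeliest to shed, so we want a fine, dilute dispersion. A fresh silicone adhesive coat might hold more, but could bury the ZnO and close pores.

So we add the ZnO last, after the third rinse. As starting values, we probe sonicate about 0.5% by weight in ethanol, then soak the supported coupons for 30 minutes with the probe off. We dry them, heat them at 100 °C for two hours, and rinse away loose powder. I am fairly confident of activity and less sure of durability, so in the first week we compare fading at 365 nm before and after washing and airflow exposure. Since adsorption and direct bleaching also remove color, we run a coated coupon in the dark and an uncoated one under the lamp. This specimen type then goes through the usual mask tests.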